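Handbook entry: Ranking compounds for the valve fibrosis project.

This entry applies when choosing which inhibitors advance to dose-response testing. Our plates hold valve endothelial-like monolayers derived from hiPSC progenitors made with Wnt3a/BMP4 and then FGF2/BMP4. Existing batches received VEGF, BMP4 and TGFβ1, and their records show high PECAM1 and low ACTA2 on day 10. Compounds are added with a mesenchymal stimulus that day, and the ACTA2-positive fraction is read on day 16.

Cells specified with BMP4 and TGFβ1 can look endothelial on day 10 yet become mesenchymal unaided by day 16. This narrows the window against which every compound is scored.

1. Rederive existing batches unless their stability is proven, since low starting ACTA2 cannot predict it.
2. Plate day-4 progenitors on Matrigel at 100,000 cells/cm², with 10 µM Y27632 for one day to aid survival.
3. From plating, supply E6 with 100 ng/mL VEGF-165 alone, refreshed every second day, because BMP4 and TGFβ1 probably cause the drift.
4. On day 10, switch stimulated wells to 100 ng/mL FGF2 plus 50 ng/mL TGFβ1. Keep unstimulated wells on full VEGF, as lower doses are unvalidated.
5. Require day-16 unstimulated cells to resemble day-10 cells in shape, PECAM1, nuclear NFATC1 and mesenchymal transcripts. Check every line, because evidence is thin and laboratories report differing outcomes.
6. Only then rank by percent inhibition, 100 × (S − C)/(S − U), using the ACTA2-positive fractions of stimulated vehicle (S), compound-treated (C) and unstimulated (U) wells.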